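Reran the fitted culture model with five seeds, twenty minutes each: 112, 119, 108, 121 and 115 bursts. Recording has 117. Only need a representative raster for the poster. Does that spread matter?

No, that spread is ordinary seed-to-seed variation. Your runs average 115 bursts with a standard deviation of about 5, and the recording's 117 sits comfortably among them. There's no need to refit or run more seeds.

Use the run with 115 bursts, since it's the median. At nearly six bursts a minute, a two-minute window will show about a dozen, enough to convey the rhythm while staying legible. Pick a fixed stretch clear of the start-up, such as minutes 10 to 12, and put the same length of recording above it with matching axes. If there's room, add a zoom on one burst from each.

For the caption, you could write "Median of five 20-minute simulations (108 to 121 bursts; recording, 117)." Save the seed with the plotting script so you can regenerate the figure, and check a patch at full print size, because thin raster ticks can disappear on a poster.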